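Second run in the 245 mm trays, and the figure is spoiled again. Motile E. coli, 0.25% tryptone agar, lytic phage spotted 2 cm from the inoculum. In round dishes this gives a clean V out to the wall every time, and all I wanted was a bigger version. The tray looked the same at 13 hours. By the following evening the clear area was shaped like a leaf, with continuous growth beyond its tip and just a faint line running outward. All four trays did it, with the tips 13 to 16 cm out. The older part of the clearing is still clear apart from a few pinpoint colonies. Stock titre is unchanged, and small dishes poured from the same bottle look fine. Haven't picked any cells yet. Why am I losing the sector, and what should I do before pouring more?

The leaf is very likely a real result that your small dishes end too soon to show. Killing leaves attractant unconsumed in the sector, so the fronts on either side steer inward until they meet. The phage needn't be lost there. Infected cells keep swimming and converging healthy cells supply new hosts, so the faint line is probably the trail of a narrow infection still travelling with the front. Four similar tip distances fit that well.

Resistance comes second. It would usually give irregular fans starting at different distances, and motile mutants should invade the old clearing too. Your pinpoint colonies are probably resistant cells that swim poorly. Third is drying or uneven temperature during the longer run, which could shift the balance between swimming and infection.

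Before discarding the trays, pick from beyond the tip on both sides of the line, from the far side of the colony and from a few pinpoints. Streak to single colonies, then spot phage dilutions on several isolates of each beside the parent strain. Sensitive cells beyond the tip support steering, while resistant ones mean mutants have taken over. Also shake agar plugs from on and beside the line in buffer, filter and titre them. Plenty of phage at the line's outer end, with little to either side, means the infection kept up. None suggests it was left behind and the line is just a seam.

Then pour just two trays, level, at the same depth as your dishes, and incubate them humidified or under mineral oil. Shift the inoculum and phage spot together in one, and photograph hourly if you can, especially from 13 to 48 hours. Closure at the same distance from the inoculum points to the biology, whereas closure at the same place in the tray suggests uneven conditions. If humidifying cures it, it was drying.

For the figure, photograph just before the edges turn inward, or use a 150 mm dish. Don't count on 0.3% agar for a bigger V, since slower fronts can still rejoin. If it is resistance, start from a fresh colony or add a phage using another receptor. Keep the leaf pictures, since they may deserve their own panel.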